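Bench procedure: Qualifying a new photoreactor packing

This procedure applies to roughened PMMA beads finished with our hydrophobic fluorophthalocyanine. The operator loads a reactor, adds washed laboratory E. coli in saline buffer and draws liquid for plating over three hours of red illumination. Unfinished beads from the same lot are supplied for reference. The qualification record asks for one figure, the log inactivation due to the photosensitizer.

1. Prepare four conditions in triplicate or more: finished beads lit (A), finished dark (B), unfinished lit (C) and unfinished dark (D). Hold bead texture, load, airflow, temperature and sampling constant so that the conditions are comparable.
2. Express each as log10(starting titre / remaining titre), which makes independent losses additive.
3. Examine B first, because it is the finished packing's actual background. The fluorinated layer can suppress nearly all the adhesion that rough PMMA shows. This rests on limited evidence from liquid counts, so never skip B.
4. Compare C with D. Equal losses implicate the beads, whereas extra loss in C indicates light or heat damage.
5. Record (A − B) − (C − D). Do not record A − C, which charges the finished beads for cells that only unfinished beads may capture and so underrates them.
6. Where B is negligible and C matches D, expect the figure to equal A. A large C is no reason to reject the lot.
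7. Where B is appreciable, release and plate bead-bound cells and compare total survivors, since liquid counts cannot distinguish capture from death.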